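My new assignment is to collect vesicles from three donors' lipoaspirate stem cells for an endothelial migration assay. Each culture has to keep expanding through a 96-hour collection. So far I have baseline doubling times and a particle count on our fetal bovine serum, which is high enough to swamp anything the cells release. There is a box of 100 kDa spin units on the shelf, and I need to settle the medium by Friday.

Whatever takes particles out of serum also takes protein that my cells need. Those spin units would strip most of it, growth factors included, and could leave me with viable but sluggish cultures even at 10% serum. Polyethylene glycol precipitation should clean it comparably and keep roughly fourfold more protein.

I'll mix 20 mL of sterile 50% w/v PEG 6000 into 80 mL of serum, leave it at 4°C overnight, and pellet at 1,500 × g for 30 minutes. The supernatant, sterile-filtered, goes in at 5%. Validation is sparse, so I'll check each donor's 96-hour growth beside untreated serum.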